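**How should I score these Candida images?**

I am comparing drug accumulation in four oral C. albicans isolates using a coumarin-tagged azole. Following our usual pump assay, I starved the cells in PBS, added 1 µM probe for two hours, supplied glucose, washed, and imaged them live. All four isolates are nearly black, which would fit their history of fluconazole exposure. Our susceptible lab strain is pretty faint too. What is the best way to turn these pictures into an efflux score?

Scoring these images would label your isolates as strong pumpers when they probably never loaded. The faint susceptible strain is the giveaway. Starvation in PBS suits rhodamine 6G, but a coumarin azole can leave C. albicans dark in buffer, with or without glucose. Visible accumulation seems to need growth, so changing the medium matters most.

1. Dilute overnight cultures 1:50 into YPAD, including susceptible and high-efflux controls. Shake for two hours at 30 °C.
2. Add probe straight to the cultures, starting at 1 µM for two hours. Save PBS for the final washes and mounting.
3. Choose the lowest dose that clearly labels the susceptible control. Expect 10 µM to stain sooner but saturate within about two hours.
4. Run a time course, ideally beside a less potent enantiomer. Your probe is an active antifungal, and long exposure can increase its own uptake, probably by making membranes leaky. Compare strains before the potent form's curve climbs away from the weaker one's. For localization beyond two hours, use the weaker form.
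5. At fixed microscope settings, calculate mean cell intensity minus mean background for each image. Then average across independent experiments.
6. Interpret a dark isolate only when the susceptible control is labeled in that run, usually in an endoplasmic reticulum pattern.

This gives you accumulation. To attribute a low value to efflux, separately starve cells in PBS, load 10 µM rhodamine 6G, and follow fading after adding glucose. Measure minimum inhibitory concentrations as well, since brightness does not reliably predict them. Keep comparisons within one species, because baseline uptake and localization vary.

The evidence for the medium effect is narrow and qualitative, and both growth dependence and membrane damage are inferences. You can check your own probe by staining both controls in PBS, PBS with 2% glucose, and YPAD. Do that first if you ever change fluorophore or species.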